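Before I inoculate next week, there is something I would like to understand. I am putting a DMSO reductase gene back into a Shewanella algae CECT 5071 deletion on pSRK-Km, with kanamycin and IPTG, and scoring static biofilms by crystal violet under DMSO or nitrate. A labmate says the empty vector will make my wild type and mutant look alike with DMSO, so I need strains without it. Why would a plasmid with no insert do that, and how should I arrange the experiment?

Your labmate is right. In this strain in static Marine Broth, empty pSRK-Km raises baseline biofilm enough to hide the roughly twofold, reductase-dependent DMSO response. Why it raises biofilm is unknown.

There is a likely explanation for the hiding. To the eye, DMSO adds biofilm on the well bottom, whereas plasmid carriers build a heavy ring at the air–liquid interface. Dissolving the stain adds the two together, and a large constant background pulls a fold change toward one. The alternative is that the plasmid, kanamycin or IPTG weakens the response itself, in which case measuring the bottom would not recover the full effect.

Arrange the experiment as follows.

1. Include plasmid-free wild type and mutant, grown without kanamycin or IPTG, beside your two empty-vector strains and the complemented strain. This matters most, because the plasmid-free pair reveals the response under either explanation.
2. Give each strain no acceptor, 35 mM DMSO or 35 mM sodium nitrate, in 200 µl Marine Broth in 96-well strip plates.
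3. Incubate without shaking at 30 °C for 24 h.
4. Stain adherent cells with 0.2% (w/v) crystal violet and rinse.
5. Inspect and photograph bottoms and rings separately. This can suggest a difference that totals miss, but won't measure it.
6. Dissolve the dye in 30% (v/v) acetic acid, read OD590 and compare the plasmid-free pair with the vector pair.

Totals still detect the larger nitrate response and the increase in an overexpressing complemented strain, so neither shows that your DMSO controls are sound.

Expect the DMSO difference to be clear without the plasmid and hidden with it. Report the phenotype from the plasmid-free pair, and handle complementation separately. If the vector pair still differs on the bottom, first try the untested approach of extracting that region alone. If the bottom difference has faded, test kanamycin and IPTG for effects on the response.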